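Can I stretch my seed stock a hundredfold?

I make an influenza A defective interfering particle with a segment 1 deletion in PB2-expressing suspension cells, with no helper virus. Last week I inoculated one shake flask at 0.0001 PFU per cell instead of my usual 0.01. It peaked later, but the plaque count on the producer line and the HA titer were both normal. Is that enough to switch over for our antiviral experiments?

No. Neither measurement shows that the particles contain your DI segment. The cells make PB2 for them, so a particle lacking segment 1 altogether should grow and score in both assays. It just has nothing with which to compete against wild-type virus.

At 0.0001, almost every early infection starts from one particle. If that particle lacks the segment, so do its descendants, and they have several rounds in which to multiply. Heavier inoculation brings earlier co-infection, which restores the segment. Your new batch could suppress virus over ten times less well despite its titer.

Here is how to decide.

1. Inoculate flasks at 0.1, 0.01, 0.001 and 0.0001. Harvest each when its own plaque titer peaks, since activity declines afterward.
2. Quantify DI RNA in released particles by RT-qPCR with a junction-spanning primer, and quantify segments 5 and 8 alongside it.
3. Calculate DI copies / [(segment 5 copies + segment 8 copies) / 2]. Suspect loss if this drops while the two references agree. Run replicates, because qPCR and plaque counts can vary by 40–50%.
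4. Look for new deletions in all segments by RT-PCR. A clean gel cannot tell you that every particle carries the DI segment.
5. Test interference in cells without PB2, including a challenge multiplicity of 0.01. A challenge of 10 can make good and poor batches look alike. Count released virus by plaques on cells without PB2, since HA includes defective progeny.
6. Pick the condition that interferes best, with DI RNA and titer as joint support. RNA alone is unreliable, as 0.1 can yield plenty of it with lower potency. Recheck whenever seed or scale changes.

The evidence is limited to one construct and cell line, and the segment-free particles are inferred from bulk RNA. There is no established advantage of 0.01 over 0.001, so your screen may still justify a tenfold saving.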